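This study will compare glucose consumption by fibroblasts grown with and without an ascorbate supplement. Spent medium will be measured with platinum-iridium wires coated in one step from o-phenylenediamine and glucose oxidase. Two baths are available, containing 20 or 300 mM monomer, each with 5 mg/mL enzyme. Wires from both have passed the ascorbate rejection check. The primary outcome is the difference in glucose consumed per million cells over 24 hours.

Sensors will be qualified by their glucose response before any cultures are compared. The default bath will be 300 mM. Dilute monomer can entrap far less active enzyme despite its higher enzyme-to-monomer ratio, while blocking ascorbate equally well. Residual ascorbate current would then weigh more heavily, making supplemented cultures appear to consume less glucose.

Because reports of this effect conflict, we will verify it on several electrodes per bath. We will add a 300 mM bath with 1 mg/mL enzyme, since reducing enzyme is the safer economy.

For each electrode, we will fit J = Jmax/(1 + KM/[glucose]) and report Jmax/KM as sensitivity. We will divide the glucose slope by the peroxide slope, treating values far below 2% with normal peroxide detection as evidence of little active enzyme.

The recipe with the lowest ascorbate-to-glucose current ratio at the concentrations in spent medium will be used for both groups. Electrodes will be recalibrated daily. Consumption will equal the concentration drop relative to matched cell-free medium, multiplied by volume and divided by cell count.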